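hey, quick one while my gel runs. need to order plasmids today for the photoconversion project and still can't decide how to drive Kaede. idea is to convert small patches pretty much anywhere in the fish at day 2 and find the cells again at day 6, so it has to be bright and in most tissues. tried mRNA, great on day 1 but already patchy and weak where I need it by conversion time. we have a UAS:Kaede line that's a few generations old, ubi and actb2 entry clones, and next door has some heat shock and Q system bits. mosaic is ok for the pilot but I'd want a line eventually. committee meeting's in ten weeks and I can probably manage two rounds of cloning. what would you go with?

I'd go with ubi driving Kaede directly in a Tol2 vector. It's one Gateway reaction and stays on in most tissues through day 6. Build actb2:Kaede alongside as a backup, leaving your second cloning round spare. Today, order a Kaede middle entry clone (or primers to make one), plus the polyA and destination vectors if needed.

I'd skip the binary systems. Strong ubiquitous Gal4 can kill larvae before day 6, and your UAS line may be partly silenced. QF-VPR is much better tolerated if the pilot needs amplifying, but a bright ubiquitous line may still be hard to get. Heat shock is useful if newly made green swamps your patches, but adds an induction step.

For the pilot:

- Inject about 20 pg plasmid with 25 pg transposase mRNA at the one-cell stage, and keep the most evenly bright embryos.
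- Raise them in the dark, with PTU from 24 hours or in a pigment mutant.
- Convert at 405 nm and image immediately, then at days 4 and 6.

Test that full chase first, because division dilutes the red whatever the promoter. If you lose fast-dividing cells, use round two for ubi:H2B-Dendra2, whose stable nuclear signal is easier to find.

Raise founders from your first good injections, but expect to show the committee mosaic data, as they need about three months to breed. Ask around for an existing ubiquitous photoconvertible line too, which could save you that wait.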